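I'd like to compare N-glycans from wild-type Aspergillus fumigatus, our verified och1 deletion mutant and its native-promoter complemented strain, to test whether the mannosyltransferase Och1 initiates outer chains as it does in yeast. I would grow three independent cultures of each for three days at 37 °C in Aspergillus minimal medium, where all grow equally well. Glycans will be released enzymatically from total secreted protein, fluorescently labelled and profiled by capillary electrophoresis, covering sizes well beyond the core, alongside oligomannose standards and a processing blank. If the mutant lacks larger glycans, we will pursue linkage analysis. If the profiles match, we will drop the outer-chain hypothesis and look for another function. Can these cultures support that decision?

Equal growth and a complemented strain would make a loss of large glycans convincing, and the sizing range should catch them. The harder outcome is a match, because that only counts against the hypothesis if the wild type makes outer chains in these cultures and they survive until harvest.

Would it make them? Baker's yeast does so abundantly, but Aspergillus secreted proteins mostly carry small oligomannose glycans, so we may be looking for a minor population. If 2% of glycans were extended and spread over twenty sizes, each peak would hold about 0.1% of the signal, since each glycan gets one label regardless of length. A modest fall in production could hide them all. Extension depends on transferase expression, GDP-mannose supply and which proteins are secreted, all of which can change with the medium. Equal growth doesn't tell us that Och1 is active in minimal medium, since we'd see the same if it were idle.

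Would they survive? Assuming the usual 1% glucose, there is enough for roughly five grams of mycelium per litre, which a well-aerated culture at 37 °C could reach before day three. The proteins might then sit in a starving culture with secreted mannosidases. Either limited synthesis or trimming could give all three strains the same profile, and neither replicates nor standards would reveal why.

So these cultures could justify linkage analysis, but they couldn't justify dropping the hypothesis. I'd grow the three strains in a rich medium as well, using uninoculated medium as its processing blank because yeast extract can contribute mannans, and harvest both sets before glucose runs out. Pursue linkages if larger glycans disappear in the mutant and return with complementation. Drop the hypothesis if outer chains persist without Och1, and leave it open if the wild type never shows any.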